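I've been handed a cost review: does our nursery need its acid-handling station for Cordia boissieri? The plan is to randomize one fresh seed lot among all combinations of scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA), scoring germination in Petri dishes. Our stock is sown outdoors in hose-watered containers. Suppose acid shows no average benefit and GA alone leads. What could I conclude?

Uneven seed quality is the obvious worry, but randomizing a single lot covers it. What bothers me is that every recipe gets judged in one borrowed environment, and any whose strengths lie elsewhere will be marked down. I remember that cool-adapted fat cells can lose their lead in maximal respiration when assayed at the usual 37°C, for reasons still unresolved.

The dish could be my 37°C. It probably keeps GA available even to intact stones, while our hoses would rinse it away, and it may encourage mold on IBA. I could close the station and lose our most productive treatment.

I could conclude only that GA alone leads in dishes. In soil it can fail while the full combination succeeds, though acid's own share in that success is unknown. So the station stays until I've run containers: untreated, each single treatment, acid plus GA, and all three, about 70 stones apiece. I'll use 95% sulfuric acid for two hours, neutralized and washed off, then 100 mg/L GA for a day, then 3% IBA powder, drying between steps. I'll calculate cost per live seedling after at least two months.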